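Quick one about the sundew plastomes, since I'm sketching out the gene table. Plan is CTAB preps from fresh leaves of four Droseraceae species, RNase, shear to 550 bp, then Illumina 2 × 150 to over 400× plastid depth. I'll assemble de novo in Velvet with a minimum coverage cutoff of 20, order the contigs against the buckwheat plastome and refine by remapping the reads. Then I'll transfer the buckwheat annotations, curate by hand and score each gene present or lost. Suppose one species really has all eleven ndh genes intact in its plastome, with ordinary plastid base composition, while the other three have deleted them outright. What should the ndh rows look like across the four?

An ndh gene in the intact species starts as part of a plastome present in many copies per cell. After the leaf is picked, its transcription may change within minutes, but its sequence does not. Grinding and warm CTAB expose it to polysaccharides and phenolics, which may reduce yield but have no reason to damage it more than its neighbours. RNase leaves it alone, and with ordinary base composition it shears, amplifies and sequences like the rest of the plastome.

Its first real chance of disappearing comes at Velvet's cutoff, which applies to k-mer coverage. With 150-base reads and k between about 31 and 101, 400× read depth gives roughly 130–320× k-mer coverage. A gene would need a local drop of more than sixfold to be discarded, and nothing here suggests that for one gene, let alone eleven. Rearrangements or repeat boundaries could split contigs, but remapping and curation should recover those genes, and buckwheat is close enough to identify them.

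In the other three species, an old ndh fragment could survive in the nucleus or mitochondrion and travel through the same preparation, suggesting false presence. Nuclear copies should fall far below the cutoff. A mitochondrial copy might pass, but its lower depth and non-plastid flanks would distinguish it, while reads at full plastid depth would span the true deletion junction.

The table should therefore reflect the real pattern. All eleven rows, ndhA through ndhK, should read present in the one species and lost in the other three. The intact species should show complete coding sequences at normal plastid depth, allowing for the introns in ndhA and ndhB, with about double depth for any gene in a collapsed inverted repeat, typically ndhB. The other three should show continuous, well-covered plastid sequence lacking those genes.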